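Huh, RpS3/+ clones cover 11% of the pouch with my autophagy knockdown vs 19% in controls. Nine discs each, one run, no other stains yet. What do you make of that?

It suggests autophagy helps RpS3/+ cells survive, which fits their known proteotoxic stress. It's provisional, though, since heat shock variation can produce that gap in one run, and autophagy may also promote loser death. If the larvae weren't sexed, extra males in the knockdown group could also contribute, as Minute clones tend to cover less of the pouch in males. I'd do the following:

1. Repeat twice with about 15 discs per genotype, all from one sex, shocked together and scored blind against a matched control hairpin.
2. Put the knockdown in wild-type clones. If they shrink similarly, it's a general growth or survival cost.
3. Stain for Dcp-1. Extra death at clone borders suggests stronger competition, whereas death throughout suggests sicker cells.
4. Confirm the block by Ref(2)P accumulation, then try a second Atg gene.

Meanwhile, count clones in your existing images, since similar numbers of smaller clones would argue against poor induction.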